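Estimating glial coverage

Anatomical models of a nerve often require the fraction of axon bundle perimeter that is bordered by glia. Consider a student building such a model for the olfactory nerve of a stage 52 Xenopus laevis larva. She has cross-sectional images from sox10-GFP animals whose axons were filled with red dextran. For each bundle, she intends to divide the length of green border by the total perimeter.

Coverage should be traced from vimentin staining in this tissue. The reporter marks only occasional round cells of uncertain identity, chiefly at the surface, and anti-GFP does not uncover the sheath. Wrapped bundles would consequently appear bare. Incubate slices with vimentin antibody at 1:250 for two nights at 4°C, then trace the processes bordering dextran-filled bundles. These belong to putative ensheathing cells, which are fusiform and number some 300 throughout the nerve. Because laboratories' findings are mixed, verify both markers in the line and stage being modeled.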